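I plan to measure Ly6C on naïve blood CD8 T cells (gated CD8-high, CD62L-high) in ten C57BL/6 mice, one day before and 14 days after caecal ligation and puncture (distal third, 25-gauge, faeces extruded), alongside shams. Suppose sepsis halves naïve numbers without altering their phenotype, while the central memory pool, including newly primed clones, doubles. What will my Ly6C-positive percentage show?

It will rise relative to baseline and shams, even though naïve cells have not changed. Central memory cells are also CD8-high and CD62L-high, and most express Ly6C. Any clones primed by faecal antigens that retain or regain CD62L will fall in your gate too.

As a rough illustration, take 80 naïve cells at 20% positive and 20 memory cells at 90%, giving 34% overall. After sepsis, 40 of each gives 55%. That shift is large enough to be mistaken for Ly6C induction.

Add CD44 and CD11a, gate on cells low for both, and collect absolute counts. Under your assumptions, Ly6C in that gate should stay flat.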